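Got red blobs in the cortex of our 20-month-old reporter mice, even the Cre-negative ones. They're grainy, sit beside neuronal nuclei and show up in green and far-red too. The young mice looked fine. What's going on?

That's almost certainly lipofuscin, the autofluorescent material that builds up in the lysosomes of aging neurons and microglia. Perinuclear granules that glow in several channels, appear with age and don't depend on Cre are the classic picture. A leaky reporter would typically fill the cell smoothly and stay in its own channel.

To confirm, image an unstained section from an old Cre-negative mouse or, better still, an old wild type. The same granules should be there. Then I'd try these in order:

1. Quench with TrueBlack. Dilute the 20X stock to 1X in 70% ethanol, apply for about 30 seconds, rinse three times in PBS and use an aqueous mountant. Thick sections may need longer. It is easiest after immunostaining, because subsequent detergent washes strip it out.
2. Use Sudan Black B as a cheaper alternative, at 0.1 to 0.3% in 70% ethanol, filtered, for 5 to 20 minutes. It can add red and far-red background. Either quencher may dim the reporter, so stain with anti-RFP first if your signal is modest.
3. If you need to avoid ethanol, try 1 to 5 mM copper sulfate in 50 mM ammonium acetate, pH 5, for 10 to 60 minutes, checking that the real signal survives.
4. If quenching falls short, use spectral unmixing with the Cre-negative tissue as your reference, or detect the reporter with DAB, which sidesteps fluorescence altogether.

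Your existing images may still be usable. Provided green contains no real label, use it to mask the granules, and count only cells with diffuse red signal through the soma. Mask the granules rather than discarding whole cells, since true positives contain lipofuscin too.

Before treating the whole series, test one old Cre-positive and one old Cre-negative section side by side, and pick the shortest treatment that clears the negative. Give the young tissue the same treatment so that any dimming doesn't masquerade as an age effect.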